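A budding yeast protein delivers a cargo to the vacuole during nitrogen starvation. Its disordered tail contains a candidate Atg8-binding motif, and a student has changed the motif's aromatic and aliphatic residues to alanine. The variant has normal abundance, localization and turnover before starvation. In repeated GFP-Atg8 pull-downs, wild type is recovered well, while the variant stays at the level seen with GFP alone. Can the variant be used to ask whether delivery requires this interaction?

Most people would put the variant into a strain lacking the gene and measure delivery, and here that is correct. The reason follows from what a pull-down samples.

A protein's total ATG8 binding is the sum of its binding to each family member in the cell, and one bait measures one term. In human cells, there are six terms. Two alanines can remove the LC3B term while leaving enough of the others to support function. That is why work on a human protein calls for a parallel deletion of the core and its C-terminal flank, with both mutants tested against all six paralogs.

Budding yeast has a single Atg8. The sum has one term, and the student has already found it to be at background. No untested paralog can compensate, so a deletion would only add a risk of unrelated damage.

Express wild type, the variant and empty vector in the knockout, starve the cultures, and compare delivery. If only wild type restores it, the result supports a requirement for Atg8 binding.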